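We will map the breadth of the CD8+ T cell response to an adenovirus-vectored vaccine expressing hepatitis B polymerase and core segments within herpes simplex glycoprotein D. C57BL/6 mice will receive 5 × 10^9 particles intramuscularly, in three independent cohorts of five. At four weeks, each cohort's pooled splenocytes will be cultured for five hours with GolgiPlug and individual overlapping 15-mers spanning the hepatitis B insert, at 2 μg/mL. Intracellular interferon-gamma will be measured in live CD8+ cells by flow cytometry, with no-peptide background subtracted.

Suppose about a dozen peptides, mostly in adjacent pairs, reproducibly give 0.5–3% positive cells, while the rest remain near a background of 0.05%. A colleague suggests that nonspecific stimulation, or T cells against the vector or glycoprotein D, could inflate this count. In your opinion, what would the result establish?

Let's start with what is actually in each well. We have splenocytes and one hepatitis B peptide. The mice will certainly have T cells against adenovirus, and perhaps against glycoprotein D, but we aren't adding those antigens. Any cells still making interferon-gamma from the vaccination would also appear in the no-peptide well, which sits at 0.05%. To inflate our count, vector-specific cells would need to cross-react with particular hepatitis B sequences. That could happen once by chance, but it is very unlikely at several unrelated sites.

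What about nonspecific stimulation? A solvent effect or shared contaminant should lift wells across the library, yet most stay at background while our positives run 10 to 60 times higher. Five hours with secretion blocked also leaves little opportunity for cytokine-driven bystander activation. Most tellingly, the hits come in adjacent pairs, which is what we expect when separately made peptides share a recognized sequence. Splenocytes from mice given a vector lacking the hepatitis B insert would formally confirm this, but we would expect them to be negative.

Those pairs also tell us how to count. A CD8+ epitope is usually 8 to 10 residues long, so two overlapping 15-mers can both contain it. We should count each pair as one region and avoid adding its two percentages, since they probably represent the same cells.

So we would have established a reproducible, peptide-specific CD8+ interferon-gamma response to several parts of the hepatitis B insert, with the dozen peptides representing roughly six to eight epitopes. The colleague's explanations are unlikely to account for it. That breadth applies to pooled H-2b mice at four weeks, and weak responses could be missed. It doesn't show that every mouse recognizes every epitope, or that the response protects against infection.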